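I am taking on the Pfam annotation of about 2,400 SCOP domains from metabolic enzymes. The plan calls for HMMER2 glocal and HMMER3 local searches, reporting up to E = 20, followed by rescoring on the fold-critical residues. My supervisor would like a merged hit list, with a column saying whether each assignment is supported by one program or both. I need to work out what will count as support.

A quick merge at 0.1 would label many wrong assignments as supported, and the word would mean something different for each program. About half of HMMER2's reported wrong hits would get in, and about four-fifths of HMMER3's. To bring those fractions level, I should expect HMMER3's cutoff to be something like 100 to 1,000 times stricter. So I need two cutoffs before I can fill in that column.

What should they hold equal? I could match the fraction of wrong hits passing, but HMMER2 reports around three times as many to begin with and would still supply more errors. People will look up individual enzymes, so I'll use a count. I'll allow each program one wrong hit per ten queries, remembering that the merged list collects errors from both.

I'll pick 300 domains spread across our superfamilies, run both searches exactly as planned, and rescore. Then I need a map from each superfamily to all of its Pfam models. Large enzyme superfamilies span many families, so I must make that map complete. Any hit to a model outside the query's set goes down as wrong.

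Before counting, I'll inspect the strongest of those alignments. If some are real relatives that the map missed, I'll move them out of the wrong pile, or I would end up tuning against true homologs.

For first guesses I can use 3.5e-4 with HMMER2 and 1e-6 with HMMER3, which each admit about a tenth of their program's wrong hits at this reporting limit. I'll step up and down from there, keeping three figures for each value: the fraction of wrong hits passing, wrong hits per query and right hits lost.

For each program I'll adopt the loosest cutoff within my allowance. A program supports an assignment when its hit passes that cutoff, and I'll merge the results for all 2,400 domains on that basis.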